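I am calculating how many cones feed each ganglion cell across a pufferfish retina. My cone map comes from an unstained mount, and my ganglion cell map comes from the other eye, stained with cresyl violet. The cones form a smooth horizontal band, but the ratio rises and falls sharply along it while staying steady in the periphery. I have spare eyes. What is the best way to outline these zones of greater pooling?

Check your denominator before drawing any zones. A smooth cone band over a broken ganglion cell band raises the suspicion of residual vitreous. It can stick most stubbornly along the central meridian and weaken the stain there. Missing half to two thirds of the cells would double or triple your ratio while leaving the periphery steady.

Revisit each high-ratio site and compare its staining with peripheral fields. If the cells are crisp and simply farther apart, retain the count. If they are ghostly, record the site as unmeasured, because counting more frames will not help.

Should ghostly sites fall within the band, start again with a spare eye. Take off all the vitreous you can without scraping the cell layer, note any remnants, and verify even staining. Only then divide cone density by ganglion cell density at matched positions, stating whether displaced amacrine cells are included.

Vitreous is known to weaken staining, but blaming it for a particular map is an inference. Your zones deserve outlining if they persist across clean, well-stained retinas.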